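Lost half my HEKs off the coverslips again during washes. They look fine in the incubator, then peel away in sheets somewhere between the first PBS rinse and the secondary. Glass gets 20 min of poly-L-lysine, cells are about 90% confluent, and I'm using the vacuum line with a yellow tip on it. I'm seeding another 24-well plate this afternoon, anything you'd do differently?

Seed fewer cells and stop using the vacuum. At 90% confluence, HEKs hold on to each other better than to glass, so one lifted edge takes the whole sheet. Aim for 50 to 60% at fixation, which is roughly 80,000 cells per well for tomorrow or 40,000 for the day after.

For this afternoon, coat with 0.1 mg/ml poly-L-lysine for an hour at 37°C, rinse three times with sterile water and let the glass dry. Use poly-D-lysine if you have it, since cells don't readily degrade it, and check that the coverslips aren't floating.

When you fix, skip the first rinse. Remove the medium by hand with a P1000 and run warm 4% paraformaldehyde down the wall, then leave it for 15 minutes. If you need to wash live cells, use PBS with calcium and magnesium, because plain PBS loosens them. Work two or three wells at a time, leave a little liquid behind during washes and keep the plate off the rocker.

Check one well under the microscope after each step. If cells still lift before fixation, add an equal volume of 8% paraformaldehyde straight to the medium. If they lift afterwards, try fresh fixative and limit Triton to 0.1% for five minutes. Should that fail, switch to acid-washed coverslips with 10 µg/ml fibronectin over the polylysine.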